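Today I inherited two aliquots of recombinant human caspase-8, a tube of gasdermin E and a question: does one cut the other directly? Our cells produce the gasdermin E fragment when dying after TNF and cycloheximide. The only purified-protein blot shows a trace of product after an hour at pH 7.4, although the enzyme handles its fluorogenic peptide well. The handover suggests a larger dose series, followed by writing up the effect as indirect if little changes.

With so little enzyme, I should spend it on pH first. Dying cells can turn acidic, and this pair reacts weakly in ordinary buffer but markedly better at 6.5. A dose series at 7.4 would miss that, however healthy the peptide signal looked.

I will adjust MES/HEPES assay buffer to 7.4, 7.0 and 6.5 at 37 °C. Each condition gets 2 µM gasdermin E, with or without 100 nM caspase-8, and I will compare the 0, 30 and 120 minute samples on one gel. At 6.5, I want the band to vanish with inhibitor and with D270A substrate. Running caspase-8 on Bid and caspase-3 on gasdermin E at both extremes will help show whether any improvement belongs to this pair.

The cellular band cannot identify its maker, since both caspases cut at Asp270. Caspase-8 apparently can do without caspase-3 in acidified cells, though that is far from settled. I will measure our cells' internal pH during treatment and knock down each enzyme separately. Whatever I conclude, the sentence will include the pH.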